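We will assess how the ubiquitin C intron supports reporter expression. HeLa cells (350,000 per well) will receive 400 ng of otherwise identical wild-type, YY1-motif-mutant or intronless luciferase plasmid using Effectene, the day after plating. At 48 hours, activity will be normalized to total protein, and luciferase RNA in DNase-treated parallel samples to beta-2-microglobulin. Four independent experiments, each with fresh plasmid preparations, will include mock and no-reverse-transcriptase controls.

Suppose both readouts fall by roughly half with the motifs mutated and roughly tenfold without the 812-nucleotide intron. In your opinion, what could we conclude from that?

You could conclude that the intron strongly supports expression from this construct in HeLa cells, that it acts mainly by increasing the amount of reporter RNA, and that the YY1 motifs are needed for part of that benefit.

Because RNA and activity fall together, there is little need to invoke a change in translation per message. The motif mutant still expresses about five times as much as the intronless plasmid, so much of the intron's contribution survives without those motifs and must come from other sequences or from splicing itself.

Neither total protein nor beta-2-microglobulin corrects for plasmid uptake, so I considered whether unequal delivery could produce this pattern. It would have to disadvantage the same constructs by twofold and tenfold across four experiments. The wild-type and mutant plasmids are essentially identical in size and composition, and Effectene has no plausible way of distinguishing a few substituted bases. Preparation quality can alter transfection, but fresh preparations each time turn that into scatter between experiments. The intronless plasmid is smaller, so 400 ng contains more copies, roughly 10–20% more for a typical reporter backbone, which would slightly understate the loss. Delivery is therefore not a credible explanation for consistent differences of this size. The DNase treatment and no-reverse-transcriptase controls also cover the possibility of counting plasmid as RNA.

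The wording should stay at the level of the motifs and steady-state RNA, since these measurements do not identify the bound protein or separate transcription from processing and stability. I would report each construct relative to wild type, showing all four experiments, and state that the intron raises expression about tenfold, with intact YY1 motifs required for about half of the full output.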